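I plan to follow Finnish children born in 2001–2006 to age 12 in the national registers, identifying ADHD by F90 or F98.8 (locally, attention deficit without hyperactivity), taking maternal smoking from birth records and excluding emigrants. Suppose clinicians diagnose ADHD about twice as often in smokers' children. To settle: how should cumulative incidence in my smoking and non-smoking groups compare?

I'm counting recorded diagnoses by a fixed age, so my result should follow what clinicians do unless the counting treats the two groups differently.

My first concern is F98.8, which internationally is a residual category that also covers habits such as nail-biting and thumb-sucking. Including unrelated cases equally in both groups would pull the ratio towards one. Suppose, for illustration, that ADHD incidence is 6% in smokers' children and 3% in the others. To bring the ratio down to 1.5, I would need to add three percentage points of unrelated cases to each, as many as all the genuine cases among non-smokers' children. Adding 0.3 points would leave it at about 1.9. Since the code is used locally for attention deficit without hyperactivity, a small admixture is much more plausible, and dropping it would lose real cases. An F90-only analysis is an easy check.

I also wonder about mothers who don't disclose smoking. Their children would raise incidence in my non-smoking group, but that group is so much larger that the effect should be slight. If they made up 5% of it, my ratio would again be about 1.9.

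So I expect cumulative incidence by age 12 to be about twice as high in the smoking group, perhaps marginally less. That would be an association with diagnosed ADHD, and would not by itself show that smoking causes it, since inherited liability and family circumstances influence both.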